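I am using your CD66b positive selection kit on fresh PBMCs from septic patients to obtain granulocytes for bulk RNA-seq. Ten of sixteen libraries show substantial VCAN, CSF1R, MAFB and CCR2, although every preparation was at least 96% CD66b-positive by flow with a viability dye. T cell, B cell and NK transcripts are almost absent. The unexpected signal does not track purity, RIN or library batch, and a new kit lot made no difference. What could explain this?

My best bet is that the kit is capturing monocytic cells that also stain for CD66b. Septic PBMCs can contain CD66b-low, CD14-positive monocytic cells alongside the CD66b-high granulocytes, and both count towards your 96%. General PBMC carryover should bring lymphocyte transcripts too. Monocytes contain much more RNA than mature neutrophils, so a modest number can substantially change a library.

There are three possibilities worth separating:

- Some patients have these CD66b-low monocytic cells. How often is uncertain, so measure their share in each preparation. Any kit lot would capture them, so they need removing with a second marker.
- Monocytes are being pulled down attached to activated neutrophils, often with platelets. Prompt processing, calcium-free buffer with 1 to 2 mM EDTA and a platelet wash at 120 g for 10 minutes should reduce this.
- Free monocytes in the remaining 4% are contributing disproportionate RNA. This fits less well because the signal does not track purity, but another magnetic separation would help.

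Start with your existing flow files. Look at all live CD66b-positive events for a population with dimmer CD66b and lower side scatter, or for excess doublets, and check whether either tracks the monocyte signal across the sixteen libraries.

From now on, use Fc block and stain before and after selection for CD66b, CD15, CD14, CCR2 and CD16, with a CD66b fluorescence-minus-one control. Plot CD66b against CD14 with monocytes inside the scatter gate, since CD15 can separate these cells poorly in sepsis. CD66b-low, CD14-bright, CCR2-positive singlets suggest monocytic cells, whereas events bright for both CD14 and CD66b with increased pulse width suggest conjugates. A cytospin of the sorted events will distinguish them. Avoid relying on HLA-DR, which falls on septic monocytes.

For future libraries, deplete CD14-positive cells before CD66b selection, rechecking composition and your losses because activated neutrophils can express some CD14. If that is insufficient, sort CD66b-bright, CD15-positive, CD14-negative singlets with high side scatter.

For the existing data, describe the samples as CD66b-positive cells enriched from PBMCs that may contain both cell types. Include a monocyte score as a covariate and check key findings in the six unaffected libraries. Adjustment could also remove real biology if these cells track disease severity, so compare results with and without it.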